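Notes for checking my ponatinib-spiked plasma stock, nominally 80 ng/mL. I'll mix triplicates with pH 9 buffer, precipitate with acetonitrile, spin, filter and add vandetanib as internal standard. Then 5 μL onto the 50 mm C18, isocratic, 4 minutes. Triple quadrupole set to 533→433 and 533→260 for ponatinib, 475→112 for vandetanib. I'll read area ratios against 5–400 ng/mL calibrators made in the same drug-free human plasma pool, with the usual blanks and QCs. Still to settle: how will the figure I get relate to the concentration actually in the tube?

The figure should be a direct estimate of the total ponatinib concentration in the tube. If the stock was made correctly and has kept well, I expect about 80 ng/mL, with triplicates typically agreeing to within roughly 5–10%. No dilution or recovery correction is needed, provided I process samples and calibrators with identical volumes.

Vandetanib goes in after filtration, so it cannot track drug lost in the pellet or on the filter. That would bias the answer only if the stock lost a different fraction from the calibrators. They share the same plasma pool and workup, so proportional losses are already built into the calibration slope. The same goes for ion suppression by plasma components. Vandetanib's remaining job is to correct for variation in injection and instrument response.

Acetonitrile releases protein-bound drug, so the result covers bound and free ponatinib together. The expected value sits comfortably inside the 5–400 ng/mL range. I'll quantify on one ponatinib transition and use its ratio to the other to confirm identity.

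I'll accept the run if the blanks are clean and the calibrators and QCs read within 15% of nominal, allowing 20% at the lowest level. I'll then report the triplicate mean and standard deviation. A mean of about 68–92 ng/mL is consistent with the label at that tolerance, while a reproducible value well outside it means the stock is off and should be remade.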